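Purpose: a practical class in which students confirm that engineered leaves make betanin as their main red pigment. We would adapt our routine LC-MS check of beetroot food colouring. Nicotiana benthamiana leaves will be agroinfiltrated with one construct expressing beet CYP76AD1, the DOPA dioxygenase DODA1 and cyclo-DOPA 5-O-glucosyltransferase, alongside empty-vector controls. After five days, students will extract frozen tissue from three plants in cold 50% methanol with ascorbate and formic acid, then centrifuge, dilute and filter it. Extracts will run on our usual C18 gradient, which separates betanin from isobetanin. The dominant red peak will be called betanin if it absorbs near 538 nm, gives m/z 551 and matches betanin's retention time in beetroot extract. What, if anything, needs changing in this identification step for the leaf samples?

Let's see what has to carry over from beetroot. The leaves need to make the same compound, it has to survive extraction, and nothing else in a leaf should pass all three tests.

CYP76AD1 supplies DOPA and cyclo-DOPA, DODA1 makes betalamic acid, and your transferase puts glucose on the 5-position of cyclo-DOPA. The two halves condense spontaneously, so betanin is the expected product. Cold, mildly acidic extraction with ascorbate should preserve it, and any that epimerises to isobetanin is separated by your gradient.

The part we're trusting most is that a different host won't make a lookalike. Its own enzymes could glucosylate some betanidin at the 6-position, giving gomphrenin I, which also has m/z 551 and nearly the same colour. But to fool you, that side route would have to outcompete the enzyme you're overexpressing, and its product would have to co-elute with betanin. Moving the glucose changes retention on C18, with the 6-glucoside running later, so your comparison with beetroot already tests for it. What about other modifications? Acylation, extra sugars, decarboxylation or oxidation would all change the mass. Ordinary anthocyanins wouldn't match both mass and retention either, and the empty-vector leaves will show any pigment caused by infiltration itself.

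Could real betanin fail the test, then? Injecting 50% methanol can distort an early peak, but you're diluting first. Leaf material might suppress ionisation, though you only need to detect the ion of an abundant pigment, and absorbance tells you which red peak dominates. Chlorophyll extracts poorly in that solvent and is retained much longer, while the yellow betaxanthins absorb nearer 480 nm.

So I don't see anything that needs changing. Run the identification as planned, and if the dominant red peak meets all three criteria, the students can call it betanin.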